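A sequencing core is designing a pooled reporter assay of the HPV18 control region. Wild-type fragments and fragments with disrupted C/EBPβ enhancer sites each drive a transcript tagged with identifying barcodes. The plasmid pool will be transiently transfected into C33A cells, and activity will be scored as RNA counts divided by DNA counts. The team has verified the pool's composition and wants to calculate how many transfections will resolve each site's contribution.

Start with a simple model of the counts.

1. A barcode's RNA count is proportional to its plasmid abundance times its transcription rate. Dividing by DNA counts removes abundance.

2. Write the wild-type rate as B(1 + ac). Here B is activity without the site, a is the site's added activation in a fully supportive cell, and c runs from 0 to 1 according to the host's supply of suitable factor isoforms and coactivators.

3. A mutation that only abolishes binding leaves B. The mutant/wild-type ratio is therefore R = 1/(1 + ac).

4. Taking a = 3 and c = 1 gives R = 0.25, about what conventional reporters give in HeLa. With c near 0, R approaches 1 whatever a is. Expect this in C33A, possibly because it has little or no BRM and BRG1, the SWI/SNF ATPases. Deeper sequencing cannot change c.

5. Overexpressed C/EBPβ may increase B indirectly. A rise in wild-type RNA therefore does not show that c exceeds zero under normal conditions.

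6. A known activating-site mutant does test this, because its a is positive and its ratio falls only if c is positive too. Include one, pilot the pool in HeLa and C33A, and choose a host where its ratio clearly drops. This choice matters most.

7. In that host, let s be the standard deviation of log2 R across independent transfections and d the log2 effect sought. The standard error is s/√n. For 80% power at a two-sided 5% level, d must span about 2.8 standard errors. Solving and adding a small-sample allowance gives n ≈ 8(s/d)² + 2.

8. As c approaches zero, so does the true log2 effect, and the n needed to detect it grows without limit. Assuming a twofold effect hides this dependence.

The cell-line pattern rests on limited transient-reporter evidence, results elsewhere are mixed, and the SWI/SNF explanation is untested. Use your pilot to check that the pattern holds for your pool.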